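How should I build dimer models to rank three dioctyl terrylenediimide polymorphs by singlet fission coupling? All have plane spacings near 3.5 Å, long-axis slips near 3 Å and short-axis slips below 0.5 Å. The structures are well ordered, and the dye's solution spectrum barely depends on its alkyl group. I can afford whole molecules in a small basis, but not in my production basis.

You will have to shrink the molecules, and a lengthwise offset can put one molecule's expendable-looking end above the other's core. A solution spectrum tells you what a chain does to its own chromophore, and nothing about its effect on a neighbour.

In similarly stacked perylenediimides, chains that barely move excitation energies can change the coupling up to about twofold, probably through hydrogens close to the partner's π carbons. The change goes either way, and both hydrogen and methyl caps miss it. For your longer core this is only a suspicion, but cutting the octyls too short could select the wrong polymorph.

Look at each intact dimer first. Wherever a chain approaches the opposite core, retain it through the contacting atoms, with ethyl as the minimum, in its crystal orientation. Leave the slips and spacing alone. Then use your small basis to compare the trimmed and dioctyl couplings for each such polymorph. Lengthen the cap until they agree, and take that model into production.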